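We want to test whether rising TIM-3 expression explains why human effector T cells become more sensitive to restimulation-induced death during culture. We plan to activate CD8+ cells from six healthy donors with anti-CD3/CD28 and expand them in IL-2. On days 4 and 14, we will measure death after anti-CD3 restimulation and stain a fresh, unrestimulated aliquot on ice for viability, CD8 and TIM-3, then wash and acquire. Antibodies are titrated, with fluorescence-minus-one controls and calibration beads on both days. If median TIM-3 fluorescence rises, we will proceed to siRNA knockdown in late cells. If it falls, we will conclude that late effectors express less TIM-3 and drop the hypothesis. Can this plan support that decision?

Let's see what could move that median between days 4 and 14. Instrument drift is covered by the beads, background by the fluorescence-minus-one controls, and dead cells by the viability stain. Each donor serves as their own comparison, and using an unrestimulated aliquot means the death assay can't selectively remove the cells you want to measure. Day 4 blasts will probably be larger, which could make them brighter, but you'll already have scatter to help judge that.

Then there's the stain itself. Keeping intact cells on ice limits internalization and shedding, which is what you want for a clean surface measurement. But it also stops internal protein from cycling out to meet the antibody, and the antibody can't cross the membrane. So you see only the TIM-3 that is on the surface at that moment, while your stopping rule is about how much the cells express.

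Would those two necessarily move together? I don't think we can assume so. TIM-3 can sit in intracellular compartments, and its surface level depends on delivery, uptake and cleavage as well as synthesis. You're comparing recently activated cells with cells that have spent ten more days in IL-2, so that balance could well differ. Late cells could show less on the surface while holding as much or more overall.

Could we dismiss an internal pool as irrelevant to death? Not really, because restimulation sends vesicles toward the membrane, and stored TIM-3 might be delivered just when it matters, or influence signaling from inside. We don't know that this happens in your cells, but nothing in the plan would reveal it. A rise leads to a knockdown that tests causation, so a misleading rise gets caught. A misleading fall ends the project.

So the plan can support going on to siRNA, but it can't support dropping the hypothesis. On both days, I'd keep the surface stain and add a fixed, permeabilized aliquot for total TIM-3, using an antibody that works after fixation and its own background control. Go on to knockdown if either surface or total TIM-3 rises, and drop the rising-expression explanation only if neither does.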